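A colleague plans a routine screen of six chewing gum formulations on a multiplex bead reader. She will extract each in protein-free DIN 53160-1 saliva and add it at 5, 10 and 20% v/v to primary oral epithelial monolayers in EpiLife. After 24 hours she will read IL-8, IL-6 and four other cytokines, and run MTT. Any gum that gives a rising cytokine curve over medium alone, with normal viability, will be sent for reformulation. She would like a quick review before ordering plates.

This rule could reject all six gums even if none is inflammatory. Saliva increases along with gum dose, and in these cultures 5–20% saliva produces its own rising IL-8 curve, up to around 15 times baseline, with normal MTT. It raises IL-6 too. A bead reader will register that secretion just as an ELISA would, and the background could either imitate a gum effect or bury one. I recommend these changes.

1. Move to 3D EpiOral if resources allow, because saliva gives no consistent IL-8 rise there. Start with ORL-200 and the protein-free recipe. Full-thickness tissue isn't automatically cleaner, since both protein-free and complete saliva depress its IL-6.
2. Before testing any gum, run saliva alone through the whole panel. For tissue, apply 20–100% apically, with buffer and air-exposed controls. For monolayers, compare 5, 10, 15 and 20% with medium. A quiet result for one cytokine doesn't clear the other five.
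3. Test a known IL-8 inducer in the presence and absence of saliva. Accept a flat blank only if induction still works in saliva.
4. If monolayers are essential and their blank responds, first try less saliva or extraction into medium. Neither is a proven remedy, so measure the blank again, even below 5%.
5. If she compensates by loading more gum into the extraction, assay the constituents of interest, because their concentrations may not rise in proportion.
6. Decide on model, recipe and percentage together, using the blank results for the full panel.
7. Make the dose series by diluting extract in blank saliva, so that every dose carries the same total. Compare each with the matched blank, and report what that blank does relative to medium or buffer.

She should run the blank titration first, and send a gum for reformulation only when its response exceeds the matched vehicle.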